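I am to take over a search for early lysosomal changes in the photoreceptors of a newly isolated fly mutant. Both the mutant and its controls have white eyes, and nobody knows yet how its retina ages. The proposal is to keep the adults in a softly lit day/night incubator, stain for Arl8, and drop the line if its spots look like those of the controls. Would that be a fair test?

I couldn't trust a negative from that one setting. In white-eyed mild crumbs mutants, larger, brighter Arl8 clusters can appear with bright days and dark nights, and dimming may hide them. Anecdotally, even the control pattern needs bright days. For my gene this is only a risk, but I should test it.

Could I just leave strong lamps on? No, because controls then form clusters too. Nor can I assume that dark nights make bright days safe. White-eyed Vps26, rdgC and culd flies can show damage within four to ten days on cycles of 1,200–2,000 lux.

So I need a pilot. Both genotypes get five days of 12 hours light and 12 hours complete darkness, at our usual brightness and at 2,100–2,500 lux, measured at the vials. I'll stain Arl8 and actin and score blind, counting flies as replicates.

If neither setting separates them, I'll check dietary carotenoids and whether control Arl8 lines up near the rhabdomere bases, then try ten days or another marker. If rhabdomeres deteriorate, I'll shorten or dim the exposure. I'll adopt the dimmest piloted setting that separates the genotypes with rhabdomeres intact.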